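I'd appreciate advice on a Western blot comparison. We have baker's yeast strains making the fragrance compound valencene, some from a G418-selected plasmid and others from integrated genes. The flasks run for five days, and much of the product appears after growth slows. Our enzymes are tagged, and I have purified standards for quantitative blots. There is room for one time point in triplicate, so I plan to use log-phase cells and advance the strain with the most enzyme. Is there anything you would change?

I would collect the cells as each strain enters stationary phase. Similar log-phase bands can precede quite different enzyme levels during production, and plasmid expression may wane even with G418 present.

Chart density and valencene first, then sample at the start of each final plateau. Match pH and, where possible, drug exposure, and blot equal soluble protein within your standards' linear range. If lanes become available, add early exponential samples: late divided by early, when clearly below one, reveals fading. This advice is extrapolated from limited bacterial evidence, so let final valencene titers overrule the blots.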